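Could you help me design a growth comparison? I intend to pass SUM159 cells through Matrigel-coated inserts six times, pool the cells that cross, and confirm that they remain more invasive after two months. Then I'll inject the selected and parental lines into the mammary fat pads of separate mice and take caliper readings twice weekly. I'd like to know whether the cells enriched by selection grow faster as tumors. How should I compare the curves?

The curves will answer your question only once you know whose growth they record. When MDA-MB-231 is selected for invasion, near-tetraploid cells become the majority and the line stays invasive, yet almost all its tumors grow from residual parental-like cells. My own hunch is that the near-tetraploid cells are simply weak tumor formers. Should SUM159 undergo a similar takeover, you would be comparing parental-like cells in both arms.

Before injecting, profile both lines for DNA content and copy number, and pick a feature that identifies the enriched population. Measure its frequency in the actual injection batch. At harvest, measure it in every tumor, leaving out mouse stroma and, for flow cytometry, doublets.

Randomize the mice, read the calipers blind, and compare slopes of log volume with a mixed model that accounts for repeated readings. Display each tumor's composition beside its curve.

If the enriched cells dominate their tumors, interpret the comparison as you intended. If they are depleted, report it as a comparison of two lines, and attempt a further arm with purified enriched cells, retested for invasion.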